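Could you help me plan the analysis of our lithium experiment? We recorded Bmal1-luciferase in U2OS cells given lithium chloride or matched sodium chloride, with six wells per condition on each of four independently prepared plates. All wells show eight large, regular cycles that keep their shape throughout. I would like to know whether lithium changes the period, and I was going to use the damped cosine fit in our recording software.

Your fit is suitable. The choice of estimator becomes a worry when a recording holds just a few weak cycles whose shape drifts. Peaks, troughs, rising crossings and falling crossings can then give contradictory treatment effects, and each needs comparing with the fit before a direction is claimed. Your wells hold their shape over eight large cycles, so that source of disagreement is absent.

Start by removing spikes and the first 12 hours, which contain the response to handling. Subtract a centered 24-hour moving average, and choose one analysis window for all wells.

Next, fit y = A·exp(−kt)·cos(2πt/τ + φ) to each well and take τ as its period. Glance over the fitted curves, as you normally would, to catch any that failed to converge.

Finally, calculate the mean lithium period minus the mean control period. Test it with 10,000 permutations, swapping labels only within a plate so that differences between preparations are respected. Report the direction, the size in hours and a confidence interval, with the individual wells plotted.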